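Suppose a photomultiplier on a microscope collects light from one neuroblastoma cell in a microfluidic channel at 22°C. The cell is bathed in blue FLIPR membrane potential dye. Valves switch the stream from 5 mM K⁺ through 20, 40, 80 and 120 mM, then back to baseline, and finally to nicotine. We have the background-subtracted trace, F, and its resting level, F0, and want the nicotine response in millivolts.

Charged dye partitions exponentially with voltage, so ΔV = (25.4 mV/|z|) × ln(F/F0), where z is its apparent charge. If K⁺ dominates, Nernst gives V = 25.4 mV × ln(K/5) + constant. Hence, regressing ln(F/F0) on ln(K/5) above 10 mM, with an intercept, yields slope |z|.

Limited evidence puts achievable accuracy near 10%, but dominance is never guaranteed, so compare z with −0.7. Assumed Goldman permeabilities can compress the voltage span, so |z| ≥ 1 suggests underestimated responses. Weak depolarisation lowers the slope, so values well below 0.6 risk twofold or greater overestimation and require electrical verification.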